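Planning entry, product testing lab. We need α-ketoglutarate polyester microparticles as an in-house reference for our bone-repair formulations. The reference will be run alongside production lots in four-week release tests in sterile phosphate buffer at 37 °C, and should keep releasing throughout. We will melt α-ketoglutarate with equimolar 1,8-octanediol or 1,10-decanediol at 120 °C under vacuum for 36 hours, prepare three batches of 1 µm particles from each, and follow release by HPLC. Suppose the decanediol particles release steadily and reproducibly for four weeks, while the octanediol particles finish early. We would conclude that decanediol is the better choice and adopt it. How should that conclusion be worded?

The conclusion serves to select a reference material, so a rival explanation matters only if it would make that selection wrong. Slower release from the decanediol polyester is chemically reasonable, since a longer diol gives a more hydrophobic matrix that admits water less readily.

Diol length need not be the whole cause. Octanediol is somewhat more volatile, and loss under vacuum could upset stoichiometry and shorten the chains. The polymers could also differ in crystallinity or residual monomer. These possibilities would complicate a claim about mechanism, but they are consequences of the recipe that will actually be used. Whichever contributes, the octanediol particles made this way finish too soon and the decanediol particles last.

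A fortunate preparation is another explanation, and agreement across three batches weighs against it. Particle size is nominally matched. Dissolution of unreacted α-ketoglutarate from the surface would produce an early burst, which does not fit steady release for four weeks. Microbial consumption could flatten a curve, but the buffer is sterile. Soluble oligomers might escape a measurement of free α-ketoglutarate, yet a reference needs a reproducible profile of the measured analyte, and that is what the supposed result shows.

The remaining question is whether the test represents the intended use. Enzymes and cells could change release considerably in a bone defect, but this material will serve in phosphate buffer at 37 °C for four weeks. Selection under those conditions involves no extrapolation.

Adopt decanediol and write: "Under our preparation conditions, 1,10-decanediol particles released α-ketoglutarate steadily and reproducibly across three batches for four weeks in sterile phosphate buffer at 37 °C, whereas 1,8-octanediol particles finished early. The decanediol formulation is therefore the better in-house reference for this test." Given those results, the choice is well supported.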